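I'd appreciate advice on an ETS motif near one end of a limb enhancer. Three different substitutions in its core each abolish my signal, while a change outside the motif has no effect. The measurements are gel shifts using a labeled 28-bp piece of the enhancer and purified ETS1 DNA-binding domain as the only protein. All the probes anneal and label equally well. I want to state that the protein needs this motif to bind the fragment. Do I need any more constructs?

Your present probes are enough for that statement.

Agreement among substitutions can mislead when the readout is expression from a whole enhancer. Each change may disturb a local assembly of proteins and disable the rest, even though the enhancer would tolerate losing that region. Such experiments call for a regional deletion, followed by inversions and neighboring mutations if the results disagree.

Your reaction contains one purified protein and a short probe, and it measures binding directly. There is no larger enhancer complex to disable and no neighboring repressor in the tube. You can read the lost shift as lost binding.

Finish with the usual controls. Titrate the protein against equal amounts of wild-type and mutant probe, including a lane without protein. Calculate the fraction bound as shifted signal divided by the sum of shifted and free signal. Check that excess unlabeled wild-type DNA competes for binding and that mutant DNA competes poorly, and repeat the experiment independently. Then report that the ETS1 domain requires the motif to bind this fragment in vitro.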